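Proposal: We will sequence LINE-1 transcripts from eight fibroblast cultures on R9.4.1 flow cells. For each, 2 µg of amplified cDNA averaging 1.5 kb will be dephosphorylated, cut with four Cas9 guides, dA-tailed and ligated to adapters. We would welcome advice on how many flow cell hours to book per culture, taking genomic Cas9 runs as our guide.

Review: The schedule assumes that a small chemical change takes a very abundant material entirely out of play. Things disabled in this way often keep some activity, which matters when there are enough opportunities for it. The Y512A mutant of the CLC-0 chloride channel, for instance, supposedly has its slow gate held open, yet that gate shuts often enough to distort measurements of the fast one.

Here the opportunities are DNA ends, about 4 pmol of them, or twenty times the number in an equal mass of 30 kb DNA. They retain their 3′ hydroxyls and probably carry half-attached adapters through cleanup. Expect over half the pores to show adapter and under a tenth to read strands. Output would be low, and your cultures could be left undersampled.

Dephosphorylation alone does not inactivate amplified cDNA, so revise the preparation first. Before the phosphatase, block each sample with 20 U terminal transferase and 0.1 mM ddGTP in cobalt-supplemented buffer for two hours at 37 °C, then heat-inactivate and bead-purify. After cutting, digest the bound Cas9 with thermolabile protease, which by itself gives about fourfold more data. Pilot one culture, confirm that adapter occupancy nearly vanishes, and calculate the booking from that run's on-target output.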